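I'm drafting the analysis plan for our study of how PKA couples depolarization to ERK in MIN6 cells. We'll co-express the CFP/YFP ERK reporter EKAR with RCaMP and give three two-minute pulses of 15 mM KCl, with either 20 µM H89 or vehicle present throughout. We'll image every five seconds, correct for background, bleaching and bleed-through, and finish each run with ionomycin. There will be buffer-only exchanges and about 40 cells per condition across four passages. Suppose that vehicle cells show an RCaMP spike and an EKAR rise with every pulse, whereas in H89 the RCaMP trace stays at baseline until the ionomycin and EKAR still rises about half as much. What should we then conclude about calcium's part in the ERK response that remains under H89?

Calling the remaining response calcium independent would require a flat RCaMP trace to mean that calcium did not rise anywhere that matters to ERK. Your design doesn't yet establish that. Ionomycin shows that the sensor is present and can respond in H89, but it floods the cell with calcium. It doesn't tell you whether you could detect a small response to 15 mM KCl.

Location matters as well as size. Calcium can reach high concentrations at the mouth of an open L-type channel and activate nearby calmodulin while barely changing the cytosolic average. If H89 reduces channel opening, the bulk signal could drop below detection while local entry still drives ERK. Because the kinase cascade amplifies its input, half the EKAR response could need much less than half the calcium.

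Several other explanations are less worrying. Five-second sampling could miss a brief flicker, but should catch a sustained rise during three two-minute pulses. The buffer exchanges cover the mechanical effects of changing solution, and bleaching would not produce rises timed to each pulse. Bleed-through from RCaMP can hardly explain an EKAR rise when RCaMP itself is flat. Four passages will help show that the pattern repeats, though more cells cannot reveal a signal the sensor doesn't register.

Losing the whole calcium spike would also make me cautious about attributing the effect to PKA. KCl opens calcium channels through voltage, and PKA mainly adjusts how readily they open. At 20 µM, H89 can affect other kinases and ion channels, so neither the lost half nor the surviving half could be cleanly assigned with respect to PKA.

I'm confident that this result would leave calcium's role unresolved, and I wouldn't be surprised if local entry accounted for all of the remainder. I would write that ERK activation persists in H89 without a detectable rise in bulk cytosolic calcium. To go further, add an H89 condition with calcium-free EGTA buffer applied just around each pulse, keeping the exposure brief to spare the stores. Loss of the EKAR rise would indicate that it still needs calcium entry, whereas persistence would support independence from entry.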